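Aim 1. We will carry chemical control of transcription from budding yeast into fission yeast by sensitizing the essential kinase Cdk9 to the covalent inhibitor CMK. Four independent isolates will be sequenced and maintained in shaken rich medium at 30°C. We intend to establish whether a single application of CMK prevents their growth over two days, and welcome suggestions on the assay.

Review. The aim puts a long gap between one intervention and its assessment. A disturbed system can return to normal in such a gap and appear never to have responded. Bacteria in fish-tank water can resemble untreated communities soon after antibiotics stop, possibly because water changes remove both drug and cells.

In budding yeast, CMK inhibition can subside in liquid after roughly one division, probably as fresh kinase appears and available drug falls. Should fission yeast do likewise, the applicants could discard four good isolates. This is only a suspicion, and findings differ between labs even for budding yeast.

I recommend agar, on which sensitized budding yeast can remain blocked for days. Spot threefold dilutions of isolates and parent on about 10 µM CMK and on solvent alone, titrating if necessary. Check the liquid response separately by blotting a substrate before adding 20 µM CMK, at 15 minutes, and at intervals through one full cell cycle. If phosphorylation returns, sample early or test redosing every 20–30 minutes.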